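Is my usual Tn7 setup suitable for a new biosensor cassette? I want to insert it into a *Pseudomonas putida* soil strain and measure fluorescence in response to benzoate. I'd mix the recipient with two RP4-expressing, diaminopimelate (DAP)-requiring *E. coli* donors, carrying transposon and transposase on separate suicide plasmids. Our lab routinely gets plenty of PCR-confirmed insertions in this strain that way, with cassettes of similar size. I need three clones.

Yes, use your usual triparental mating. The case that calls for something extra is wild-type *Rhodobacter sphaeroides*, where two donors can give no colonies despite both expressing RP4 machinery. There you would add a pEVS104 conjugal helper from the start, and pre-express the transposase in the recipient if colonies stayed scarce. In other hosts with poor yields, it makes sense to compare matings with and without the helper.

You, however, already get plenty of confirmed insertions in this very strain with this delivery system. Neither plasmid transfer nor transposase supply is holding you back, and a higher yield would be of no use when you only want three clones. A helper would mean another culture, while pre-expression would mean building a strain and curing it later.

Combine the recipient and the two donors in your normal proportions, and mate on antibiotic-free agar with DAP. Select for the cassette's marker on plates lacking DAP to remove the *E. coli*. Confirm three colonies by junction PCR and move on to the benzoate measurements.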